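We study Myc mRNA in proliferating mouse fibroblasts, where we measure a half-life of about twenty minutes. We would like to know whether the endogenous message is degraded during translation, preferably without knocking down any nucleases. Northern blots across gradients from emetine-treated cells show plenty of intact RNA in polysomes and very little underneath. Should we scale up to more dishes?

More dishes would increase intact RNA and fragments together. Their ratio is the obstacle, because transcription constantly renews the intact pool. Interrupt that supply for one half-life before arresting elongation.

1. Add actinomycin D at 5 µg/mL and wait twenty minutes. Expect to sacrifice about half the full-length signal.
2. Add emetine at 100 µg/mL to the same medium and harvest after ten minutes.
3. Run your gradients and probe the 5′ and 3′ coding regions separately. Look for shortened polysomal RNA recognized only by the 3′ probe.

These conditions come from fly cells and have only qualitative support. Include a ten-minute shutoff and an emetine-only dish, then pick the clearest enrichment that leaves enough signal. Make sure your gel resolves the products, since a long 3′ UTR makes them hard to separate from intact RNA.

Confirm that actinomycin D preserves the polysome trace, and that substituting harringtonine for emetine, at 2 µg/mL for five minutes, shifts Myc to lighter fractions. Do not calculate decay rates from the enriched fragments.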